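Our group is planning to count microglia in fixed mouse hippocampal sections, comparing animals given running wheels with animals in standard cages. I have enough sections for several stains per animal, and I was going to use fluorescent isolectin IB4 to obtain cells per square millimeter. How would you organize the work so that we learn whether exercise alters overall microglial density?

Begin by co-staining sections from both groups with IB4 and Iba1. In fixed mixed rat cortical cultures, IB4 misses ramified microglia and brightly labels round ones, so shape changes can pass for changes in number. Whether that holds in mouse sections is open. Score the lectin alone, then uncover Iba1 and count the microglia you overlooked. Merely confirming that lectin-positive cells carry Iba1 cannot expose those omissions. If both stains mark the same cells in runners and controls, IB4 is adequate for density. Otherwise, calculate density from Iba1.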